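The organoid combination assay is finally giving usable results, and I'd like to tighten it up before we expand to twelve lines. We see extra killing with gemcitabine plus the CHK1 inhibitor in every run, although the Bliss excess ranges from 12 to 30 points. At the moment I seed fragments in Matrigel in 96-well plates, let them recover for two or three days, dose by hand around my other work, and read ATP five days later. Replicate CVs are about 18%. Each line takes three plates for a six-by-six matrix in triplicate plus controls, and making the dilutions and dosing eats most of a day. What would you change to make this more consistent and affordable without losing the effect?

I'd standardise the starting material and dosing time first, then shrink the matrix. An effect that appears in every run is encouraging, and 18% CVs could explain much of that Bliss spread.

- Strain fragments to a consistent size, such as 40 to 100 µm, count them, and keep the suspension cold and mixed while seeding. Fill edge wells with PBS, and aim for CVs of 10 to 15%.
- Fix recovery at 72 hours and keep the interval between drugs constant, because CHK1 synergy depends on proliferation and schedule.
- Use your existing data to choose three gemcitabine and two inhibitor doses around the synergy peak. Including zeros, that's 36 wells in triplicate, or one plate per line. Run a gemcitabine range-finder on each new line, since the window will move.
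- Freeze single-use concentrated dilution plates and dose by multichannel with matched DMSO. This should save most of your dosing day.
- Shake for five minutes with a 3D ATP reagent and read 25 minutes later, since incomplete lysis adds noise.

Before expanding, run the small layout beside the full matrix twice, then carry that line in every batch as a reference. Report mean Bliss excess across the window, which is steadier than the peak. Keep full matrices for ambiguous lines, and consider 384-well plates if you can borrow a dispenser.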